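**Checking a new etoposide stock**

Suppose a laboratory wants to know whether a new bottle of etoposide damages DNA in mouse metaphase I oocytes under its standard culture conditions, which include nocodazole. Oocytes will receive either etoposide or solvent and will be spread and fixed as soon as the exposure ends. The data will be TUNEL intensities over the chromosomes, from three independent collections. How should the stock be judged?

Compare TUNEL in the etoposide group directly with TUNEL in the solvent group, keeping nocodazole the same in both. Label the slides together and image them at identical settings. Subtract local background from each chromosome measurement, average the oocytes in each group, and take the treated minus control difference for each collection. An enzyme-free slide shows nonspecific fluorescence, and a DNase-treated slide confirms that the labelling works.

TUNEL does mislead when these oocytes are left to recover from etoposide for two hours in nocodazole. The signal then falls further than it does without the drug, although substantial damage persists, and recovery has to be measured by comet assay. Here, however, the oocytes are fixed at the end of exposure. At that point etoposide raises TUNEL even in nocodazole, and the question is only whether damage occurred. No comet assay is needed.

If the treated spreads are clearly brighter than their controls across the collections, conclude that the stock causes DNA damage and put it into use.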